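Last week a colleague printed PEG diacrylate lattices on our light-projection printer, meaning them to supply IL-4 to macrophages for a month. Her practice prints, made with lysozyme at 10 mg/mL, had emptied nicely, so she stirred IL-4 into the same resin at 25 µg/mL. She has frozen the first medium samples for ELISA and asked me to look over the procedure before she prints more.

Print the lattices without protein and soak the IL-4 in afterwards. Curing radicals probably damage or tether a small mass of protein, negligible for concentrated lysozyme but nearly all of a dilute cytokine, so expect almost no detectable release. Add 5% 3-sulfopropyl acrylate potassium salt to the resin, since its negative charge slows IL-4's escape. Wash the prints for five days, sterilise, rinse, and soak in five volumes of 2 µg/mL IL-4 for 24 hours at 37 °C. Printer resins may behave differently, so pilot release and activity with IL-4 itself.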